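Seeing macaques reject HIV antibodies delivered by gene therapy, a hurried reader might decide that antibodies with mouse parts stand no chance. Yet a simple mouse and macaque hybrid can keep working for months. The HIV antibodies may be a poor guide because they are exceptionally heavily mutated.

Environmental chemists risk a similar leap. Fine copper powder, used to remove sulfur from extracts, degrades certain pesticides. Coarse, properly prepared granules largely spare them in solvent, probably because less metal is exposed. In each story, a lesson learned on one kind of material is mistaken for a fact about all its relatives.

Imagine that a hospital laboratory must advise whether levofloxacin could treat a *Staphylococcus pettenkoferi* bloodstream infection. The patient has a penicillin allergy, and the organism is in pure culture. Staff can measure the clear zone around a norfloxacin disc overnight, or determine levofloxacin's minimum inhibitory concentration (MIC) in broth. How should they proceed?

The disc is tempting, because European guidance lets a zone of at least 17 mm clear levofloxacin for use at increased exposure. But that is one number for many relatives, and it will fit poorly wherever a relative's normal measurements differ. Common staphylococci stand where the HIV antibodies and copper powder stood. Those examples exaggerated danger, whereas this one can understate it, leaving a patient on an ineffective drug.

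*S. pettenkoferi* typically gives zones of about 36 mm. Probably for that reason, levofloxacin-resistant isolates can lose over 10 mm and still pass comfortably at 22–25 mm. A passing zone far below the species' norm needs an MIC, with roughly 30 mm as a provisional, unvalidated trigger. For a bloodstream infection, staff would do well to measure it from the outset. They should report values above 1 mg/L as resistant, confirm any disagreement with a gradient strip, and let confirmed resistance overrule the disc.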